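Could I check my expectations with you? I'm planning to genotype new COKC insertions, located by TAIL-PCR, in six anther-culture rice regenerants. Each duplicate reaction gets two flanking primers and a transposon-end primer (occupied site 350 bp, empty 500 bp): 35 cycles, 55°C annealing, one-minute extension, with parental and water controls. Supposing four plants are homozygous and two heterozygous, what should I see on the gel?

The band pattern follows from which primer pairs can work on each allele. At an empty site, the two flanking primers give 500 bp. At an occupied site, the transposon-end primer and its facing flanking primer give 350 bp. The flanking pair could in principle span the whole element, but a product of several kilobases will not compete with a one-minute extension.

One concern is that the two short products share a primer and compete, so a heterozygote could lose its 500 bp band and look homozygous. That would take a substantial, sustained difference in efficiency. As a rough illustration, a 5% advantage per cycle over 25 exponential cycles gives about a threefold imbalance, which still leaves both bands visible. These products start from equal template amounts, differ by only 150 bp and both have ample extension time. With reasonably matched primers, uneven brightness is plausible but complete dropout is unlikely. The parental control will show that the empty-site product amplifies with all three primers present, and your heterozygotes will show that both products can form together.

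The other concern is that further excision in some cells could restore an empty site and add a 500 bp band to a homozygote. COKC's transposase is inducible, however, so without renewed induction I would expect no such band, or at most a trace that looks quite different from a heterozygote's.

You should see a single 350 bp band in the four homozygous plants, and both 350 and 500 bp bands in the two heterozygotes, with the smaller band possibly somewhat brighter. The parent should give only 500 bp with each insertion's primer set, the water lane should have neither product, and duplicates should agree. A 1.5–2% agarose gel will separate the bands comfortably.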